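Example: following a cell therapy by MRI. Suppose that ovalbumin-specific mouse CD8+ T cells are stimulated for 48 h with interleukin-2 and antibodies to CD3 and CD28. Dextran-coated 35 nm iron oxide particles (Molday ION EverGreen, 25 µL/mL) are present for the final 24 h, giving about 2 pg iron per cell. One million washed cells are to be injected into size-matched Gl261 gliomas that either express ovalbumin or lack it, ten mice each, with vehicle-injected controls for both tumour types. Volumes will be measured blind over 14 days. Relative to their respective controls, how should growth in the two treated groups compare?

The detail to weigh is the iron load, because a label that killed the T cells or blunted their function would weaken the therapy being followed. About 2 pg per cell is modest, and within the range that lymphocytes generally tolerate. The dextran-coated particles are held in endosomes and dissolve slowly, leaving antigen recognition and granule release essentially intact. Excess particles are washed away, and each division roughly halves the load. Both treated groups also receive the same preparation, so the label could erase their difference only by largely disabling the cells, which is implausible at this loading.

The outcome should therefore depend on antigen. In ovalbumin-expressing gliomas, the activated cells will recognise ovalbumin peptide on MHC class I, kill tumour cells and release interferon-γ. These tumours should grow more slowly than their vehicle controls over the 14 days, and some may shrink. Gliomas lacking ovalbumin offer no specific target and should grow at about the same rate as their own controls, even though they too will darken on MRI.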